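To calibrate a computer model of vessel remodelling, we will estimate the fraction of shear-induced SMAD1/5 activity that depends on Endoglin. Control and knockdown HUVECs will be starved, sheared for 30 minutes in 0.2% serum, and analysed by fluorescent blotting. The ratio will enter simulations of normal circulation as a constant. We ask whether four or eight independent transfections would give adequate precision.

Comment. This constant would be measured at one input level and applied at a far higher one. An accessory's share of the output is seldom fixed, since help with capture counts for less as the receptor approaches saturation.

Your medium has a five-hundredth of serum's BMP9, which probably enlarges Endoglin's share. Eight replicates would only narrow the interval around a misleading value. Knockdown lowers the acute response in 0.2% serum and has no detectable effect in 20%. In culture, the effect also reverses with time, giving higher pSMAD1/5 after 24 hours in 20%.

Spend the extra slides on conditions. Start with four transfections, each split between 30-minute and 24-hour runs at low and high shear, unstarved and in 20% serum throughout. Calculate separate knockdown-to-control ratios, and let their variance determine further replication. Use the 24-hour values for adapted vessels, and reserve starved values for simulating ligand deficiency.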